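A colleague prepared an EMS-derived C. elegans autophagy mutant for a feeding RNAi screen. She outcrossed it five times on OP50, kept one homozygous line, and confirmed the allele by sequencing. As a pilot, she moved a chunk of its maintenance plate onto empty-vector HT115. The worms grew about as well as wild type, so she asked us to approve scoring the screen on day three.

The pilot needs repeating, because the chunk carried OP50 with it. Some background mutations, like the copper importer defect in RB2355, are almost invisible on OP50 yet severely delay growth on HT115 without RNAi, and even 1% OP50 can mask them. Five outcrosses could easily leave a linked mutation behind. She should bleach several outcrossed lines onto pure empty-vector HT115 beside wild type and a comparable independent allele, then time development to mid-L4, allowing at least five days. She can schedule the screen once a line matches the independent allele.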